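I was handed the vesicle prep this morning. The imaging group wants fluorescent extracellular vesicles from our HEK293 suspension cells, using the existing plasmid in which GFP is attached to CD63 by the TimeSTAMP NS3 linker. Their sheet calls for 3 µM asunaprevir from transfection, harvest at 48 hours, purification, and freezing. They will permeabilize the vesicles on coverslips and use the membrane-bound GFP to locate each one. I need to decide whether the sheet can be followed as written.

Seeing asunaprevir in a vesicle protocol makes me check what form the cargo must take. The drug causes trouble when someone needs free protein in the lumen and expects washing to start its release. Vesicles made that way remain almost wholly uncleaved, even after days of warming. For that job I would produce without drug, or move to a DnaB mini-intein.

These people need GFP that stays on the membrane after permeabilization. Nothing in their experiment depends on release, and cleaved GFP could simply wash away. Blocking the protease during production gives them the right material.

I will follow the sheet, adding 3 µM at transfection, collecting at 48 hours, purifying, and freezing aliquots. As routine quality control, I will count particles and run a GFP blot of the vesicles beside the cell lysate, looking for a dominant full-length band. Most of what I know about this linker in vesicles concerns Cre, so that blot will also confirm that the GFP version stays intact. The protocol needs no changes.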